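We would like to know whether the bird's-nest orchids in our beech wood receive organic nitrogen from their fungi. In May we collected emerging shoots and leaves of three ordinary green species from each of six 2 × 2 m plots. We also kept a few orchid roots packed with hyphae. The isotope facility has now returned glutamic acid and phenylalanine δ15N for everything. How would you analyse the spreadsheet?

A plant living on a fungus does not preserve that fungus's phenylalanine (Phe) δ15N. Expect Phe to climb by some 10–20‰, with glutamic acid (Glu) staying close to the fungal value. Since the fungus has already raised Glu, your orchid could be high in both and still have the Glu − Phe difference of an autotroph. A trophic position based on that difference would hide the uptake.

For each plot and each amino acid, calculate ε = orchid δ15N − mean δ15N of the green species. Next, calculate shoot minus colonised root for each amino acid, letting the roots stand in for the fungus.

You have support for organic nitrogen uptake if both ε values lie clearly above the variation among the green plants and the shoot-minus-root offset is larger for Phe. Values of ε near zero offer no support, though inorganic uptake can dilute a real signal.

Roots are only a rough proxy, and the expected offsets rest on little evidence, so analyse pure fungal tissue if you can get it. See also whether bulk δ13C, δ15N and nitrogen concentration agree.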